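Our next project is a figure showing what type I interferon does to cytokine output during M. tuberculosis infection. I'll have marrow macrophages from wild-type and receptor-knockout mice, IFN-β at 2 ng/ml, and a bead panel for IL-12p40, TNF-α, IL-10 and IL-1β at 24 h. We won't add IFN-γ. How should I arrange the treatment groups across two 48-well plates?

Your question treats exposure as either present or absent, but exposure also has a starting time. The same message can curb a response when it coincides with the stimulus and heighten it when it comes hours before, conceivably by altering the cells' readiness. With just one IFN-β group, your figure would show whichever half of that behaviour you happened to sample.

In these macrophages, IFN-β around infection brings IL-12p40 and TNF-α down, but an 8–12 h lead sends them up. IL-10 increases under both schedules, so it won't tell you which is happening.

Give wild-type cells five treatment groups, starting 12, 8, 4, 2 and 0 h before infection, each with matched untreated infected wells. Apply one washing rule throughout, infect together and harvest together. Plot treated-to-untreated ratios against lead time, and repeat with fresh preparations, since support for the reversal is still thin. Put the knockout comparison in its own panel, with its own expectation: less IL-12p40, TNF-α and IL-10 than untreated infected wild-type cells, and more IL-1β.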